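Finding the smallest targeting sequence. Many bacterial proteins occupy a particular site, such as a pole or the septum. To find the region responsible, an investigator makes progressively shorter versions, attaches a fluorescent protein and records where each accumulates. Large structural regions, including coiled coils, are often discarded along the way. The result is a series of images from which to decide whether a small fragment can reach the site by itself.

The customary test accepts a fragment as sufficient if its mCherry fusion forms foci, but this assumes that the tag contributes only light. Although classed as monomeric, mCherry appears to self-associate weakly and may replace a discarded dimerization domain. Tag-only and point-mutant controls cannot expose this, because both are diffuse when foci require the sequence and pairing together.

A sound test varies pairing deliberately. Fuse the fragment to superfolder GFP made monomeric by lysine or arginine at position 206, where the original has valine. Prepare dimerizing V206A and N149Y counterparts with the same linker and tagged end. Include each free tag and the monomerically tagged full-length protein. With intact fusions at similar concentrations, determine the fraction of fluorescent cells with foci, counting about 100 cells in each of three cultures.

A localizing monomeric fusion needs no added dimerizer. If only the dimerizing fusions localize and free tags are diffuse, the fragment is sufficient when dimerized. Localization with mCherry alone remains unexplained. Direct evidence for this artifact is narrow, and its frequency is unknown.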